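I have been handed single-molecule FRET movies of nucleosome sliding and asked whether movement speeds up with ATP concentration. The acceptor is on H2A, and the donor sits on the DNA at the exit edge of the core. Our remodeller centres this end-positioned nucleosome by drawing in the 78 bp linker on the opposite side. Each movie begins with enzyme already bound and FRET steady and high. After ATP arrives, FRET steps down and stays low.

I should read the downward steps as sliding and measure their timing in the usual way. I will select one octamer labelling class, exclude blinking and bleaching, fit the steps, and plot the reciprocal of the mean pause duration against ATP concentration.

I would hesitate if an internal dye had to travel into the core from the entry linker. There it may obstruct sliding and let the DNA slip back, producing rises and resets that are really failed attempts. That evidence is narrow and results differ between labs, so anyone using that geometry should check labelled against unlabelled nucleosomes on a sliding gel. My donor starts at the exit edge and moves away, so it never has to squeeze into the wrap. The entry linker is also long enough to support sliding.

Binding can shift FRET without ATP too, but these movies already contain an enzyme-only baseline, and it is flat. The steps begin only when ATP arrives. I can get on with the rate analysis.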